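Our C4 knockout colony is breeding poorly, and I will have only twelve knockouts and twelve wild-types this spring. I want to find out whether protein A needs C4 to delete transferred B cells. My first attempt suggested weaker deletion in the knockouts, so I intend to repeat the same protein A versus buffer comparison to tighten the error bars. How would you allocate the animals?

Use six per genotype for protein A and six for buffer, and give all twenty-four the same IgG first. Protein A works through complexes with host antibody, which lifelong C4 deficiency may alter. A plain repeat could just measure that alteration more precisely. Selecting mice with equal IgG totals will not fix it, as subclasses differ greatly in supporting deletion.

After a baseline bleed for total IgG and subclasses, administer 1 mg of polyclonal human IgG intraperitoneally from one batch. Monoclonals can make the challenge lethal. Transfer pooled, labelled donor cells 24 hours later, and challenge after another four hours. At 72 hours, count targets and confirm serum IgG.

Compute 1 − (treated recovery / mean buffer recovery) within each genotype, and give the difference with its confidence interval. A remaining gap favours a role for C4, while its disappearance means C4 is unnecessary under these conditions. With so few mice, a wide interval is inconclusive, and supplementation may mask a partial role. Use additional wild-types to test IgG alone and acute complement depletion.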